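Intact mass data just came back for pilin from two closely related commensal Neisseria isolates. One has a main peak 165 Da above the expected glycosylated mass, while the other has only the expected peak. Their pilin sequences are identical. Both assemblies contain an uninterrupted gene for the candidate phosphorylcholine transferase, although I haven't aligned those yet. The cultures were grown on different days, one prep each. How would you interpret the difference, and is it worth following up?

The extra 165 Da fits one phosphorylcholine, and my best bet is that the transferase is phase ON in one culture and OFF in the other. It is worth a modest follow-up, although one prep each cannot establish a stable difference between isolates.

These are the explanations I'd consider, likeliest first:

- The gene has switched. In pathogenic Neisseria, pptA carries a coding poly-G tract. An intact assembled gene doesn't exclude switching, because homopolymers get miscalled and the culture you harvested may differ from the one sequenced.
- The alleles differ in activity or expression. Three extra Gs in the tract keep the frame but add a glycine, which can be enough to inactivate this kind of transferase. A missense or promoter change could also leave the reading frame intact, and your alignment should reveal candidates.
- Growth conditions differed. Medium and harvest time could affect modification, which matched cultures will test.
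- The mass is something else. Phosphoethanolamine plus an acetyl group adds 165.02 Da, against 165.06 for phosphorylcholine. An extra hexose adds 162, so check that your mass accuracy excludes it.

Start by aligning the genes and upstream regions and inspecting the raw reads across any repeat, comparing exact length as well as frame. Then grow three colonies of each isolate side by side on the same medium, and use each harvest for both pilin and Sanger sequencing of the tract. If you kept cells from the original preps, sequence those too.

A western with the TEPC-15 antibody is a cheap screen for phosphorylcholine, ideally with a parallel pilin blot for loading. To confirm the assignment, ask for MS/MS on your existing material, looking for the m/z 184.07 ion and the modified peptide.

If modification tracks with tract length, you have good evidence for phase variation, and colony immunoblots can find switchers. If the difference persists with both genes in frame, knock out the candidate in the positive isolate and complement with each allele. Where their tracts differ, also swap just the tract lengths, since you can't assume which in-frame lengths work in your species. If the difference vanishes in matched cultures with unchanged tracts, I'd put it down to growth or preparation.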